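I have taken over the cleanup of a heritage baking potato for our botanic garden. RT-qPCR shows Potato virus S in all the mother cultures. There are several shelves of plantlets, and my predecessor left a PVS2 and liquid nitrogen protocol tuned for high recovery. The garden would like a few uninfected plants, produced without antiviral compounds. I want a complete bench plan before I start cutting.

First I must find the PVS2 exposure that is long enough to leave only 3–5% of frozen tips regrowing. The inherited timing probably preserves infected cells near the meristem. Trimming it, or extending it only moderately, is likely to sacrifice plants and leave the virus. Long exposure also needs the freeze, perhaps because the stresses combine, though that explanation is unconfirmed.

My pilot will cover 120, 135 and 150 minutes, since one 15-minute step can take regrowth from ample to almost nothing. I will count only organized shoots, because mere survival can run ten times higher.

Both the pilot and the main run will follow these steps:

1. I will excise 1 mm apical tips and preculture them in 0.3 M sucrose for 24 hours, then in 0.7 M for 16 hours.
2. I will hold them in PVS2 at 22°C for the selected time.
3. I will freeze them on foil in liquid nitrogen for an hour.
4. I will thaw them in 1.2 M sucrose prewarmed to 40°C and leave them for 20 minutes at room temperature.
5. I will rest them overnight on 0.6 M sucrose, then move them to recovery medium, keeping them dark for a week.

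For a 95% chance of at least one clean plant, I need ln(0.05)/ln(1−y) tips, with y being the share regrowing multiplied by the share clean. A rough guess of one in 60 calls for about 180. I want several plants and that guess is loose, so I will prepare 400.

Both the timing and the target have little evidence behind them, which makes testing essential. Every regenerant gets RT-qPCR after three months, and negatives get it again after three months in the greenhouse.

Should the garden ever allow antivirals, I would switch to four weeks on 100 mg/L ribavirin, then 60 minutes in PVS2 and freezing, which should waste far fewer tips.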